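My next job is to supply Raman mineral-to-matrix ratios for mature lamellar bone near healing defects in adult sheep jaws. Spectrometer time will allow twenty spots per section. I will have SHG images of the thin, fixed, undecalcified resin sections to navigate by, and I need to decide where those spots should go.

The natural move is to aim at the brightest collagen. That could put my spots in deep osteoid, which has few fibrils yet can give more SHG than bone. I would then report misleadingly low mineral-to-matrix ratios.

First I'll overlay calcium maps on SHG images of the same few sections, using interior landmarks. If signal continues outside the mineral, I'll try selecting targets from each section's map. My twenty spots will go on the mineral plateau, behind the roughly 10 µm boundary ramp.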